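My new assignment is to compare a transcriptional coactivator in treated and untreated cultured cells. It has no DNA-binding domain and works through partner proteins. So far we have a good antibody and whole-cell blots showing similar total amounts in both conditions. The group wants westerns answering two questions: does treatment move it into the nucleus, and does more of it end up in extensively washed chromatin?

I need two preparations. For location, I'll fractionate normally and stain matched cultures. If nuclear staining comes with a mostly soluble band, I'll suspect the extraction.

For chromatin, native pellets could mislead me, since a protein held only by partners may rinse away while histones look perfect. I have to secure it before lysis. That means washing off medium, applying fresh 1 mM DSP crosslinker in PBS for 30 minutes at room temperature, and quenching with Tris. Then I can use nonreducing detergent buffer with 6 M guanidine to clear actin and most other background. After spinning and five PBS rinses, I'll sonicate the pellet in LDS with DTT and undo the links at 70°C for 10 minutes.

Could it merely be insoluble? I'll digest some sonicated, unreduced pellet with micrococcal nuclease and calcium, then look for release. For YAP1 I'd expect about half. Histones stay behind, so I'll load by cell equivalents and check pellet H3.

This rests mainly on qualitative YAP1 work, with mixed results across labs. I'll test it here by omitting DSP from parallel dishes.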